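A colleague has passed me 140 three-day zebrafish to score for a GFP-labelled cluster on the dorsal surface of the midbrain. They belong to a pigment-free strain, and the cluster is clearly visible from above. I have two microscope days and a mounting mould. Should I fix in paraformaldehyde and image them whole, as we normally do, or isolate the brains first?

Pigment is the first thing anyone would ask about, but this strain has none. The large sample does give me pause, since any handwork needed to expose a target gets multiplied by the number of specimens.

For ventral or lateral structures, hidden by eyes, jaw and gills, that would mean nearly twelve hours of dissection. I would then fix in 2% trichloroacetic acid, digest briefly with collagenase, and swirl out the brains in bulk for antibody staining, at some cost to bright-field detail.

But that burden arises only when something blocks the view. My cluster is already visible from above, so there is nothing to remove and no dissection time to save. I will fix in paraformaldehyde, wash, set the whole larvae dorsal side towards the objective, and score them as usual.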